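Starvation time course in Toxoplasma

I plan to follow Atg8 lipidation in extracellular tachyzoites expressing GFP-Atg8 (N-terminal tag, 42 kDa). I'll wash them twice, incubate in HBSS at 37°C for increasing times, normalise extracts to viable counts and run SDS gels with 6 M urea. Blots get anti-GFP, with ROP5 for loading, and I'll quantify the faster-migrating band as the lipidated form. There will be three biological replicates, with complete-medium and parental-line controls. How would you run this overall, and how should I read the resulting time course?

Your readout depends on the faster band being GFP-Atg8 coupled to phosphatidylethanolamine, so I'd first consider whether proteolysis could imitate it. The usual breakdown product is free GFP at about 27 kDa, far below the close doublet expected near 42 kDa on a urea gel. To mislead you, a clipped form would need to lose only a few kilodaltons and accumulate with starvation. That is possible, but much less likely than lipidation, which this gel system is suited to resolving. The parental line only excludes antibody cross-reactivity, so a non-lipidatable terminal glycine-to-alanine mutant, if available, is the cleanest confirmation.

The other issue is declining viability. Dead parasites still contribute protein, so loading by viable count can overload late samples. That could inflate the lower band's absolute intensity, but should matter little over the first few hours if you express it as a fraction of the doublet and check ROP5.

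I'd use freshly egressed, filtered parasites, wash quickly, and sample at roughly 0, 1, 2, 4 and 8 hours, with time-matched complete-medium controls. Lyse promptly with protease inhibitors, avoid boiling in urea, and keep exposures unsaturated. Exclude free GFP from the ratio, and treat time points with substantial death cautiously.

The plan is sound, and you can read the closely spaced faster band as lipidated GFP-Atg8. Expect some at time zero, since Toxoplasma Atg8 also sits on the apicoplast, followed by a rise over several hours in HBSS that may then level off. An increase beyond the complete-medium control indicates starvation-induced lipidation, consistent with autophagosome formation, and more GFP puncta would support that. Report it as lipidation, since the band's abundance alone does not measure degradative flux.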